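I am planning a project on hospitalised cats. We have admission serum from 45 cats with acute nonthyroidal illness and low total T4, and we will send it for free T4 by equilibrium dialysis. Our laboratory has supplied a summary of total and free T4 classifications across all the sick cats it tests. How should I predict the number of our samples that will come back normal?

The usual approach is to multiply the summary's normal proportion by 45, but that proportion includes cats with normal total T4 and may overstate yours.

Ask the laboratory to extract similarly ill euthyroid cats with low total T4, tested with its current kit and reference interval. Multiply their normal proportion by 45. The fallback is p = 1 − f/t, where f and t are the pooled fractions with low free and low total T4. It requires low free T4 to occur only with low total T4, and high results to be rare. Check both, because sick euthyroid cats can have high free T4.

In dogs, the corresponding range is 41% to 97%, based on thin evidence with unexplained disagreement between laboratories. It may not apply to cats, so pilot your own sera. Use one laboratory and one thaw, as measurement conditions can matter greatly.

Confirm euthyroidism after recovery, since low admission values do not prove hypothyroidism. The canine interval of two to four weeks after discharge is only a starting point. Report one sample per cat, with an exact binomial interval.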